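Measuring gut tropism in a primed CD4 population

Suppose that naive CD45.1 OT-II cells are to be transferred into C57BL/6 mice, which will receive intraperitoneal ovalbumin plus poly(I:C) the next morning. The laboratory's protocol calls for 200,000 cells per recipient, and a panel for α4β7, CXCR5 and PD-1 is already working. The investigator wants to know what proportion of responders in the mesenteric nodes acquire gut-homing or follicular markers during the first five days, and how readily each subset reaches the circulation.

The early α4β7+ fraction depends on how many cells were transferred. On day 3, it is higher in mesenteric nodes after 50,000 or 200,000 OT-II cells than after 5,000, and by day 5 the fractions are similar. Competition for dendritic cells would suggest less division and less α4β7, so reasoning from competition gets the direction wrong. CXCR5+ frequency, CXCR5+α4β7+ frequency and relative egress show no detectable dose dependence.

1. Transfer 5,000, 50,000 and 200,000 cells into separate groups, immunize identically, and sample on days 3 and 5. A check on day 5 alone misses the bias.
2. Make the early comparison in the nodes, because blood holds too few donor cells to phenotype after the smallest transfer.
3. For each marker and day, calculate the high-dose percentage minus the low-dose percentage. Expect a positive α4β7 difference that shrinks toward zero, and judge convergence with confidence intervals. A decline over time at one dose does not measure the bias.
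4. Before blaming altered exit, weigh terminal blood and calculate, for each subset, relative egress = donor cells per gram of blood / donor cells in the nodes. Similar ratios across doses argue against that explanation, although survival and tissue entry also affect them.
5. Adopt the smallest dose that gives enough events. Going from 50,000 to 200,000 cells adds little to day 5 recovery. If early circulating cells require a large transfer, keep a low-dose node control and report the early phenotype as dose-dependent.

For circulating CXCR5+PD-1+ cells, sample lymph, since they can be present there yet undetectable in blood.

The evidence covers one receptor and one regimen, and the mechanism is unknown. Unchanged CXCR5 frequency also does not guarantee unchanged germinal centers. Repeat the titration whenever the receptor, antigen dose, adjuvant or route changes.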